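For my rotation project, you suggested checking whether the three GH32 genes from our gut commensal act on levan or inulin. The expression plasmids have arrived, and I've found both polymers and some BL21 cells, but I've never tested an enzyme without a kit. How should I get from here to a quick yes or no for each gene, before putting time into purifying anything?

Test crude lysates with a DNS reducing-sugar assay. If the plasmids use T7 promoters, check that your cells are BL21(DE3). Grow 10 mL of each transformant and an empty-vector control to OD600 0.6, then induce with 0.2 mM IPTG overnight at 18°C.

Sonicate the pellets in 1 mL of 50 mM phosphate, pH 6.5, and spin. Mix 50 µL supernatant with 50 µL of 1% levan, inulin (warm to dissolve) or sucrose. Incubate at 37°C for one hour and overnight, then add 100 µL DNS and boil for five minutes.

Red-brown colour beyond the empty-vector control means yes. Include fructose as a positive control and substrate-only blanks. Activity on sucrose alone suggests a working enzyme that prefers small sugars. Before accepting a no, check soluble expression on a gel and try pH 5.5.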